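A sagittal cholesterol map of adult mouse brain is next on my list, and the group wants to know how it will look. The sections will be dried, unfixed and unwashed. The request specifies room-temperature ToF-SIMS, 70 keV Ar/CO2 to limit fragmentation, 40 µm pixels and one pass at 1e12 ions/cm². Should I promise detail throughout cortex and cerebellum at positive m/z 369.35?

Loss of cholesterol to solvents is the obvious concern, but nothing here is fixed or washed.

I'm less comfortable that a method selected for sparing molecules is assumed to be sensitive. When the dose can't grow, sparing them helps only if enough are desorbed and charged in the first place. Any shortfall shows first where the signal is already lowest.

For me that means grey matter. Ar/CO2 should draw the white tracts, but the cortex will probably be dim and the cerebellar grey nearly absent. The group could take that for the real distribution, although cholesterol is present throughout.

I won't promise detail with this beam. Less fragmentation needn't bring more counts, and 40 keV C60 actually yields more m/z 369 from such sections, conceivably through stronger sputtering. Even C60 nearly loses grey matter in some hands, so I'll propose water clusters, starting near 20,000 molecules at 70 keV. They come first on pure films and in negative mode, but the order depends on sample and polarity. Before committing the good sections, I'll compare all three on a spare at one dose, averaging five fields each in cortex and corpus callosum.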